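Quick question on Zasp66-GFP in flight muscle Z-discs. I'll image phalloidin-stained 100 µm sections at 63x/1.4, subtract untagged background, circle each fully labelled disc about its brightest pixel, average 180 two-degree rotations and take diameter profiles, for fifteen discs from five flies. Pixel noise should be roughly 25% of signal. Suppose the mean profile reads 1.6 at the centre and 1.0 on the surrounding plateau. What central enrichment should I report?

Let's draw a perfectly uniform disc with intensity 1.0 and add noise with a standard deviation of 0.25. A disc roughly 1.5 µm across contains a few hundred pixels at typical sampling. The brightest will lie about 2.5 to 3 standard deviations above the mean, so it reads roughly 1.6 to 1.75.

Now we centre on that pixel and rotate. Further out, we average many different pixels and recover 1.0. At the centre, we average the same selected pixel 180 times, so its excess survives. Random rings will mostly wash out across fifteen discs, but this peak will not, because we have put every disc's highest value in the same place. Subtracting untagged background does not remove it. Interpolation might soften it, but our predicted artefact is about the size of the whole observation.

So we shouldn't report any central enrichment from this profile, since 1.6 is what a uniform disc could give. We should recentre using each disc's outline in the phalloidin channel, or choose the centre in one exposure and measure it in a second. We can also run simulated uniform discs with matched noise through the original procedure. Only a peak that survives independent centring, and spans at least the roughly 200 nm optical resolution, should be reported.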